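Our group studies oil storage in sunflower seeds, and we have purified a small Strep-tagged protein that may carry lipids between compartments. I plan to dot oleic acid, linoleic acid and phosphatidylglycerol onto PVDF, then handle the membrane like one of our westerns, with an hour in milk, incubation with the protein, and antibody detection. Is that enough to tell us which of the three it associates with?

The hour in milk before your protein goes on is what catches my eye. Fatty acid and phosphatidylglycerol spots can turn faint or erratic after pre-blocking, so a blank would not rule out binding. Your targets present very small head groups, which milk proteins may simply cover.

Merge those two incubations. Let the dots dry for 30–60 minutes while you prepare a new batch of 5% skimmed milk in PBS containing 0.1% Tween 20. Mix the sunflower protein in at 1–5 µg/mL, and only then add the membrane. After 1.5 hours of rocking at room temperature, wash four times for 10 minutes and continue with your antibodies. Milk is in such excess that it should still keep the background down.

This advice rests on a handful of interactions, and masking remains a hypothesis. You can test the order on duplicate membranes with identical protein times and a shared exposure. Include solvent and an unrelated Strep-tagged protein, and follow up positives by microscale thermophoresis. Keep blocking your westerns as before.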